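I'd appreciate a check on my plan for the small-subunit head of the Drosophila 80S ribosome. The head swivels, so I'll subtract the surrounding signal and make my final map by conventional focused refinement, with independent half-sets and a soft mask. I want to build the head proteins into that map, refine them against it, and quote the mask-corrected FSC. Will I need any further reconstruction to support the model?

One reconstruction will do. Extra care is warranted with 3DFlex maps, where a clean tightly masked FSC sometimes conceals spurious high-resolution correlation that the unmasked curve reveals, making comparison with a conventional refinement worthwhile. Your map will come from rigid alignment of independent half-sets, with no flexible refinement involved, and the swivelling itself doesn't change that.

Inspect the FSC plot as usual, let local resolution guide how much detail you build, and check geometry and map-to-model agreement. Refine all the head proteins against your focused map and quote the mask-corrected resolution at 0.143.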